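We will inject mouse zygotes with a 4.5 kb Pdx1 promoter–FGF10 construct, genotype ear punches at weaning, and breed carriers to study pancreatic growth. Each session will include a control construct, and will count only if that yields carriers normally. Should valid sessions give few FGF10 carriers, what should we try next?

Poor injection technique is the usual worry, but the control construct covers that. More troubling is the reliance on a promoter's reputation to confine a potent signal. Markers often belong to additional populations that nobody originally examined. CD4, absent from mouse B cells, appears on many in rat spleen, so removing cells by CD4 should destroy unintended ones.

Here the bystander is lung, which briefly expresses weak PDX1. FGF10 probably preserves those early cells. About half of founders develop lung malformation, which can kill around birth, so screening at weaning would mistake deaths for poor transgenesis.

1. Collect the next founders at E18.5, expecting expression in lung.
2. Inspect and sample every lobe separately, since only one may be abnormal.
3. Confirm local production by transgene-specific RT-PCR and in situ hybridization, with nontransgenic littermates as negatives.
4. Count affected independent founders, since recurrence implicates the construct.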